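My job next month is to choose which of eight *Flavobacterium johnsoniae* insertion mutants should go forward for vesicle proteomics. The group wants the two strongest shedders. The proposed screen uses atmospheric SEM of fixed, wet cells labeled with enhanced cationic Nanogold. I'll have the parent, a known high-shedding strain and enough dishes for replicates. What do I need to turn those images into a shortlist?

The shortlist depends on seeing released vesicles, and gold alone leaves them indistinct even in strains that shed heavily. I could get beautiful cell outlines and still discard our best candidate. I need the modified NCMIR counterstain after the gold, all of it, so I'll allow an extra night.

I'll use the fume hood, stay at room temperature except for the uranyl step, and rinse with double-distilled water between labeling, enhancement and stains.

1. I'll grow each strain overnight in liquid medium on the window and process it there.
2. I'll fix for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4.
3. Labeling takes 20 minutes in 6 µM positively charged 1.4 nm Nanogold, followed by 10 minutes of enhancement.
4. After washing with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4, I'll add 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes. I must check the bottle, since standard NCMIR uses ferrocyanide.
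5. Filtered 1% thiocarbohydrazide goes on for 20 minutes.
6. Then comes 2% aqueous osmium tetroxide for 30 minutes.
7. The dishes stay in 2% uranyl acetate overnight at 4 °C.
8. I'll apply 0.4% lead citrate for 2 minutes and image in glucose solution to scavenge radicals.

Before rejecting anything for a low count, I'll view our high shedder with and without counterstain and inspect a stained medium-only dish. If that blank has particles, or neither preparation shows vesicles, I'll turn to negative-stain TEM.

Could processing create the vesicles? That is unlikely in general, because counterstained wild type shows almost none, though extra blebbing from fragile mutants isn't ruled out. I'll mention that, and explain that vesicles near the window don't measure total release.

I'll report counts per cell and per area, and pick the two candidates from counterstained dishes only.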